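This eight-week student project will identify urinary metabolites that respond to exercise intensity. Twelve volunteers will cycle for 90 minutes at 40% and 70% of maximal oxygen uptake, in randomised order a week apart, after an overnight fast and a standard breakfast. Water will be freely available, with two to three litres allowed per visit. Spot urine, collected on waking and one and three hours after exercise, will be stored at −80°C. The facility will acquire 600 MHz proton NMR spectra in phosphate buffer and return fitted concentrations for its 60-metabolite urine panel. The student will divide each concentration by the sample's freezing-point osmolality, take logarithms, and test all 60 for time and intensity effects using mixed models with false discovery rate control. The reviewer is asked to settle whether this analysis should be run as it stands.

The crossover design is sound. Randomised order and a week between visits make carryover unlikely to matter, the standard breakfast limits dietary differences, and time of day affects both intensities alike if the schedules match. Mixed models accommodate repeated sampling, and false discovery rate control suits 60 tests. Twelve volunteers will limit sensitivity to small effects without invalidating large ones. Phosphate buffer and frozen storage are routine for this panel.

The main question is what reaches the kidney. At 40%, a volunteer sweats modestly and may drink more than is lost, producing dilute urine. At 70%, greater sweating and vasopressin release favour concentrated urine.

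Dilution may therefore differ with both time and intensity, the very factors being tested. Division by osmolality removes it only if a reported concentration halves whenever the urine becomes twice as dilute. The plan assumes this for 60 separate signals and verifies it for none.

Any signal that stays flat, whether a background peak, a substituted constant or a compound that does not dilute with the urine, becomes a multiple of the reciprocal of osmolality. If one visit yields urine three times as dilute as the other, that signal shows a threefold intensity effect with no metabolic change. The models would faithfully detect it. This follows from the division itself, although only the data can show which metabolites are affected and how badly.

The analysis should not be run as it stands. The student should first inspect the fits in the most dilute samples, count values below quantification in every time and intensity group, and drop metabolites that become broadly unreliable. Each remaining raw concentration should then be plotted against osmolality on logarithmic axes, within groups as well as pooled, so that a real response is not mistaken for failure to dilute. Metabolites with slopes near one can proceed to normalisation and the mixed models. Those that stay flat should be examined separately, undivided.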